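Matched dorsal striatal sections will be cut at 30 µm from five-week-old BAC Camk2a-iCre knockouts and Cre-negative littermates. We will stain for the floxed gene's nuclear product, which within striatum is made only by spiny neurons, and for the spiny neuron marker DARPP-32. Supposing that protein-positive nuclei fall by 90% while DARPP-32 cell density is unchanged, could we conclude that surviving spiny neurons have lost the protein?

Comments: Assigning a loss to a driver's best-known targets can be risky, since less conspicuous cells may recombine as well. This line also reaches around 80% of striatal cholinergic interneurons, and for a protein concentrated in them, that alone can remove 80–90% of positive nuclei.

However, a cell can only drop out of the count if it would otherwise have been positive. These interneurons don't make your protein, so their recombination subtracts nothing. The ordinary reading holds, and the protocol can stand.

1. Stain and image both genotypes under identical conditions.
2. Count protein-positive nuclei and DARPP-32-positive cells per square millimeter, averaging within each mouse.
3. If the first count falls and the second holds, report protein loss in surviving spiny neurons.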